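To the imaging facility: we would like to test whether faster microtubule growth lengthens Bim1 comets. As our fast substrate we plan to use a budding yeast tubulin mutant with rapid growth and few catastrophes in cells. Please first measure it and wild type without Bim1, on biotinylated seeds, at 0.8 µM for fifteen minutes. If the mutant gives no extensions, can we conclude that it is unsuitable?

Your request judges a potentially eager assembler at one loading suited to the ordinary protein. Seeds report growth only between two limits. With too little protein nothing adds, and with too much it assembles or clumps in solution. A change that favours assembly can move that interval downward.

Here, 0.8 µM suits wild type but could overshoot for the mutant. Bare seeds would prove neither inactivity nor excessive assembly, and rejecting the protein might cost you the very substrate you want.

We suggest booking a pure-mutant dilution series from 0.9 down to about 0.1 µM, alongside wild type at 0.5, 0.7 and 0.9 µM. Should the mutant grow only where wild type cannot, we will compare slopes of rate against concentration, and you can see whether its actual speeds suit your comets.

Should every dilution fail, we will try equal parts mutant and wild type at those three totals, with 0.45 µM wild type alone as a control. Success isn't assured, but growing blends beside a bare control would show that the mutant contributes.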